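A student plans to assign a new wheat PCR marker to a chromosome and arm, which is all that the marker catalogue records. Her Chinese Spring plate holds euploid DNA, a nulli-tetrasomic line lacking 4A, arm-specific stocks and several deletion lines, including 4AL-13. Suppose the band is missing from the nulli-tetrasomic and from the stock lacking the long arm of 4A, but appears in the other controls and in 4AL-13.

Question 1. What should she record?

She should record 4AL, because the band disappears when that arm is missing.

Question 2. When can a band in 4AL-13 mislead?

It can mislead when used to place a marker within the arm. That line retains sequence from near the tip despite its nominally terminal deletion, so a proximal call also requires presence in the lines broken more distally.

Question 3. Does she need that comparison?

No. Her assignment rests on the nulli-tetrasomic and arm-specific stocks and uses no deletion breakpoint. She can enter the marker under 4AL now.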